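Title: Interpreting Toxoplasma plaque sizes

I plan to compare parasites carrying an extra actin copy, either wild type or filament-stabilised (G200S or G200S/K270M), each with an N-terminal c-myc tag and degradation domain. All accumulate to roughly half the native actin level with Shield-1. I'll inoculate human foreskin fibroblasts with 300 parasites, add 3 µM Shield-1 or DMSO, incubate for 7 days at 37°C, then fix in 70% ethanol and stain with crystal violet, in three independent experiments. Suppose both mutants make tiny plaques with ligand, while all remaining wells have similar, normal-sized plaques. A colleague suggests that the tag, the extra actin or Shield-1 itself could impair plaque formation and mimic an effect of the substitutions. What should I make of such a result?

Plaque assays were developed for lytic viruses spreading through stationary cell monolayers. They rely on repeated local rounds of infection and destruction, with host cells that stay healthy and don't refill the gaps. Toxoplasma in confluent, contact-inhibited fibroblasts meets those requirements well over seven undisturbed days.

Your colleague's alternatives are reasonable, since a tag can disturb actin, extra actin can shift assembly, and 3 µM Shield-1 could affect parasite or host. To explain your result, though, they would have to shrink plaques severely without the substitutions. Your wild-type line with Shield-1 has the same tag, degradation domain, ligand exposure and approximate expression level, yet makes normal plaques. Any such effect is therefore small. Normal plaques from both mutants in DMSO also argue against an insertion-site defect or generally unfit clones.

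The tag could conceivably sensitise actin to the substitutions, which would affect how closely the severity matches that of untagged mutants. Nothing here points to that, and the substitutions would still be responsible for the difference between your lines.

I would take the result at face value: the stabilising substitutions dominantly impair the lytic cycle when the mutant protein reaches about half the native actin level. G200S is sufficient, although two sets of tiny plaques won't establish whether K270M adds anything. This supports a requirement for normal filament turnover. Because plaque size combines gliding, invasion, replication and egress, you would need separate assays to identify the affected step.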